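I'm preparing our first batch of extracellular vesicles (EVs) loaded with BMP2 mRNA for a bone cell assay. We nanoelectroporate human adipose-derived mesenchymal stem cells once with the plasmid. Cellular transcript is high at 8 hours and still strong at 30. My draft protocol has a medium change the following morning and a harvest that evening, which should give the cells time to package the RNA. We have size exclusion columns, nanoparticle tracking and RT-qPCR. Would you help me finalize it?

The most important change is to keep the first night's medium. In these cells, EV mRNA can peak at about 8 hours, with no evident delay behind cellular mRNA. Particle release peaks nearer 12 hours, and cargo falls quickly even though expression and secretion remain high. Your draft would probably discard the richest EVs and keep poorly loaded ones. Run this pilot first.

1. Prepare replicate cultures that are plasmid-porated, buffer-porated or untreated. Poration alone boosts release, so extra particles do not demonstrate loading.
2. Call poration time zero. Remove all the medium and replace it at 4, 8, 12, 16, 20, 24, 28 and 32 hours, keeping each collection separate.
3. Use your columns to isolate small EVs, which should carry most of the intact transcript. Measure total particles, N, for every interval.
4. Extract the RNA, treat it with DNase and determine total copies, M, against a dilution series of synthetic BMP2 mRNA. Interval loading is M/N.
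5. Run matching reactions without reverse transcriptase. If these are clean, do not dismiss a strong early signal as leftover plasmid.
6. For every possible stopping time, calculate cumulative yield, ΣM, and pooled loading, ΣM/ΣN.
7. Stop where later collections contribute many particles and few copies. Expect something like 0–16 hours, with loading on the order of a copy or two per EV. If your bone cells tolerate only a limited particle dose, test stopping at 8–12 hours.
8. Verify that the chosen pool contains full-length BMP2 mRNA and makes recipient cells produce the protein.

Loading seems linked to the mTORC1 suppression and autophagy that follow poration. Recovery may explain the decline, but that is unproven. You could examine it by blotting for phospho-S6 and LC3-II at the same times.

The suggested hours have a slim evidence base, and 4-hour sampling could hide a short lag. Trust your pilot, and repeat it if you change the cells, cargo or pulses.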